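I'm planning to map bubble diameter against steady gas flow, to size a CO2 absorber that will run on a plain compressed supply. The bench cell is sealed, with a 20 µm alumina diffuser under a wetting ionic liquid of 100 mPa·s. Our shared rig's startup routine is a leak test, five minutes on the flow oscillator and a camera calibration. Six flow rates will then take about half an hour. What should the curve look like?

Your startup exposes the equipment to a mode of operation that the real process will never use. Preparation is easily left out of one's picture of an experiment, but if its influence outlasts it, the measurements describe a specially conditioned device.

The five minutes of oscillation are the trouble. With this kind of diffuser and liquid, expect steady bubbles afterwards to be around 25–45% smaller than they would otherwise be. Backward pulses probably wet the pores internally and reduce their openings. The change lasts about 30 minutes and may last until the diffuser is dried, though the evidence on duration is thin.

Your curve will therefore sit too low. If the effect fades during the sweep, its shape will be distorted too, and you'll attribute to flow rate something that belongs to elapsed time. Since smaller bubbles offer more surface per volume of gas, you could end up building too small an absorber.

Measure the whole steady curve before the diffuser sees any oscillation. As the rig is shared, begin by draining, cleaning and drying the cell and diffuser. Do the leak test and calibration on steady gas, and if the oscillator must be run, isolate the cell first. Let size stabilize at each flow, and repeat the first flow at the end to check for drift. Should anyone pulse the cell by accident, don't take a flat reading as proof of recovery. Clean and dry it again, and confirm that your original diameters return.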